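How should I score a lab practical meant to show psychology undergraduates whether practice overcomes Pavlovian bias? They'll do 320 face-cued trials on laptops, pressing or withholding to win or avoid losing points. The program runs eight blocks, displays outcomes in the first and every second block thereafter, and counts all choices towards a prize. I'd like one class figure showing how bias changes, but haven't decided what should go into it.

Best answer: Your time series switches back and forth between letting people see their results and keeping them in the dark. Any change along it therefore mixes experience with a reaction to missing information. When familiar cues remain but actions get no reply, people may feel less in charge and respond more reflexively, or they may grow careful about responding at all.

Your first block has feedback and your last has none. In this task, blocks without it show roughly 40% more measured bias, though the estimate isn't well established. A first-versus-last chart would credit that rise to practice. An overall accuracy chart could mislead the other way, because accuracy is slightly higher without feedback, and students would assume that the bias had shrunk.

Plot bias against block number as two lines, one for each block type, using (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Tell the class to expect the no-feedback line to sit higher. Judge practice from the slopes, without promising that they will point down. Underneath, show the four accuracies, which should reveal pressing falling mainly for loss cues, harming go-to-avoid while helping nogo-to-avoid. Have students examine those panels before explaining the gap, and accept both diminished control and added caution as candidates.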